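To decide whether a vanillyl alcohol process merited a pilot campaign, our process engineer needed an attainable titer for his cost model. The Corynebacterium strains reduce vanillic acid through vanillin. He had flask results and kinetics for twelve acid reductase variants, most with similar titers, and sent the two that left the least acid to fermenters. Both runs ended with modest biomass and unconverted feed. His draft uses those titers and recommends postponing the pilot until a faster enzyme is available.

Unconverted feed arises either when a reductase is too slow or when it makes aldehyde faster than cells can remove it. Excess vanillin inhibits growth and can be oxidized back to acid. Lower flux in flasks can mask that, so his selection may have favored overloaded strains. The cost model could then understate what existing variants can deliver.

Before recommending a delay, he should reinstate every variant with normal flask growth and titer comparable to wild type, ignoring leftover acid. He should estimate relative activities from v = kcat × S/(Km + S) over a credible substrate range, alongside kcat/Km. Above all, he should ferment the least active qualifying variant. Wild type, the highest flask producer and a variant in the widest activity gap complete the set.

If time courses show more biomass and less acid at lower activity, overload is likely. Measuring vanillin and reducing reductase expression would test that reading, which matters because precedent is slim. The cost model should use the winner's replicated fed-batch titer, since even a good batch strain can stall during feeding.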